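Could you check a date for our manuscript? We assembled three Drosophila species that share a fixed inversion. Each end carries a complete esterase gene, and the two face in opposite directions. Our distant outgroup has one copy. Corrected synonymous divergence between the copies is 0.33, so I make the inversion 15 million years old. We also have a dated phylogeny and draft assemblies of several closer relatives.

Divergence between two copies dates their duplication, which may precede the inversion. An inversion breaking between tandem genes moves and flips one, mimicking copies created by repair of staggered breaks. Such breaks are too common to dismiss by parsimony, and your outgroup may have split off before the duplication.

First, score the relatives for the inversion and map the carriers onto your phylogeny. The inversion arose between their common ancestor and their split from the nearest noncarriers, although ancestral polymorphism could make it older.

Next, align both ends with the uninverted region. Shared intergenic DNA and truncated genes support staggered breaks, whereas your two complete esterases suggest earlier duplication. Build a gene tree with neighboring and outgroup esterases, and look for adjacent copies in close noncarriers.

Your calculation, T = K/(2r) = 0.33/(2 × 0.011), gives 15 million years for the duplication. Assign it to the inversion only if both the species interval and the structure agree. Otherwise, report the interval, with T as an approximate maximum that assumes no gene conversion after the inversion.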